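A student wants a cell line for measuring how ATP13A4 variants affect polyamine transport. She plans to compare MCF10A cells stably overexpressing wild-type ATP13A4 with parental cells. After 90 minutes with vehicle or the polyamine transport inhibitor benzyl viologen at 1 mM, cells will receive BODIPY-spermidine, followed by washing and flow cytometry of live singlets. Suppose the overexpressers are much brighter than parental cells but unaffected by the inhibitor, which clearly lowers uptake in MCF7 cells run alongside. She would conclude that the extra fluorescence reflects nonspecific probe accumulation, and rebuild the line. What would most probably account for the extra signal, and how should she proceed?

What connects ATP13A4 activity to her verdict? The protein must increase probe uptake, and benzyl viologen must block that particular uptake. The second step is only assumed. Benzyl viologen inhibits cellular polyamine uptake, but I have no grounds to treat it as a direct ATP13A4 inhibitor.

Doesn't the MCF7 control settle that? It shows that the compound works on a step that limits uptake in MCF7 cells. That step could be another transporter or an entry process upstream of ATP13A4. Overexpression in MCF10A cells could create uptake with a different limiting step. Real transport could then resist the drug while the control behaves perfectly.

How plausible is nonspecific accumulation? Gating live singlets removes most leaky cells and aggregates. Washing removes free probe, and ordinary sticking should be similar in parental cells. Selection could alter cell size or endocytosis, which the parental comparison cannot exclude. But a large gain after expressing a member of a polyamine-transporting ATPase family more naturally suggests transport. Was the drug exposure too weak? It sufficed in MCF7, and raising an already millimolar dose would not establish specificity.

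What would separate these readings? ATP13A4 is a P-type ATPase, so pumping requires its conserved, phosphorylated aspartate. Changing that residue to asparagine should abolish transport while preserving most side effects of overexpression.

I think the extra signal most probably reflects real ATP13A4-dependent uptake that is insensitive to benzyl viologen under these conditions. She should keep the line and compare it with that catalytically dead mutant, made the same way and with similar expression and localization. If the mutant sits near parental fluorescence, she can use the gap between wild type and mutant to score her variants. Only an equally bright mutant would justify rethinking the system.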